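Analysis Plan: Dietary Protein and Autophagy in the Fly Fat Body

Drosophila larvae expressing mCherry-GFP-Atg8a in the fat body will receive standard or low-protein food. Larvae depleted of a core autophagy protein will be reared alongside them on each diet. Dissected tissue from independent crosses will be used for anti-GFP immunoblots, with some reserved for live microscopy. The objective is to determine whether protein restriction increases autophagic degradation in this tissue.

Product assignment will precede any comparison of diets. We will not assume that cleavage releases 27 kDa GFP, because a tandem tag can survive as a single piece of roughly 54 kDa. If it does so here, an endpoint based on free GFP could stay near zero despite a real dietary effect. The precedent is limited to one reporter in NH4Cl-treated Dictyostelium, so our own controls will decide what counts in flies.

We will predict fragment masses including linkers and image the entire 20–100 kDa region. A band of the predicted size that reacts for GFP and mCherry, but not Atg8a, will be assigned as the joined tag. This band and free GFP will each qualify as product only if their share of the signal falls in autophagy-depleted larvae.

The endpoint will be P / (P + F), where P is the summed anti-GFP signal of qualifying products and F is that of the full-length reporter, both after background subtraction. It will be reported as a relative index for identically processed samples.

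As corroboration, red-only puncta divided by red-only plus yellow puncta should shift in the same direction, although the magnitude may differ.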